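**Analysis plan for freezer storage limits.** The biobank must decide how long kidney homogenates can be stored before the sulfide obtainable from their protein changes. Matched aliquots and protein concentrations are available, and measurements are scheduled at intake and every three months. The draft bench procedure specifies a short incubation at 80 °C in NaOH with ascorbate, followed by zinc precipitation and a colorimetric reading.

Omit ascorbate at every time point, and heat the protein with alkali, SDS and zinc alone. Release is independent of added reductant, and the draft mixture would suppress the yield, pushing readings toward the blank where storage losses are harder to detect.

Each 0.5 mg portion will be brought to approximately 0.2 M trisodium phosphate, 0.12 M SDS and 40 mM zinc acetate, then capped and shaken at 95 °C for 45 minutes. Phosphate replaces NaOH to limit variation, and the longer incubation is intended to reach the plateau. Because that timing rests on albumin, a time course and an albumin spike will first be run in kidney homogenate.

Washed pellets will be developed to methylene blue and measured at 663 nm alongside fully processed blanks and sulfide standards. Nanomoles of sulfide divided by milligrams of protein will give µmol/g. The storage limit will be the last time through which the confidence interval for change from intake stays within a prespecified margin. It will apply to alkali-labile sulfur only, since polysulfide content requires independent measurement.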